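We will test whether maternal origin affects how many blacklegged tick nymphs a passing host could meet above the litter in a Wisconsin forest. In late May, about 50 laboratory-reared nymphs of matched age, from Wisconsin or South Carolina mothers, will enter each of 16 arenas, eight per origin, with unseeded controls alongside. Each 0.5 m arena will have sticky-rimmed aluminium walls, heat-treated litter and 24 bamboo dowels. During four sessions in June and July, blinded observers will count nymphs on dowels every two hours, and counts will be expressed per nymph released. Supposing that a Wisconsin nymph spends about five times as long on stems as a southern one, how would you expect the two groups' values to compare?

Counts per nymph released reflect both the fraction still alive and the time each survivor spends on a dowel. Poorer southern survival would therefore inflate the contrast, but doubling it would require southern survival to be half that of the Wisconsin group. These nymphs are matched in age, face no winter and spend only about two months in shaded summer litter. Such a gap is unlikely, especially as staying low protects against drying. Any mortality difference would also be a real part of how many nymphs a host could meet.

The sticky rim does more than contain the ticks, because it permanently removes those that reach it, and keener climbers are at greater risk. This could shrink the contrast, although halving it would require losing about half the Wisconsin nymphs while sparing the southern ones. Nymphs generally quest low and move only short distances sideways, and bare aluminium is a dry, unattractive route compared with 24 nearby dowels. Modest losses are more plausible, and tallying ticks on the rims would show their size.

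Heating dries the litter as well as killing resident animals, which might keep nymphs down or shorten their lives. Rain and soil contact should soon restore its moisture, however, and both origins share it. Plain bamboo likewise offers both groups the same climbable surface.

The Wisconsin arenas should therefore give roughly five times as many nymphs on dowels per nymph released as the South Carolina arenas. Absolute values will vary with hour and weather and may fall by July, but the contrast should persist and mainly reflect questing behaviour.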